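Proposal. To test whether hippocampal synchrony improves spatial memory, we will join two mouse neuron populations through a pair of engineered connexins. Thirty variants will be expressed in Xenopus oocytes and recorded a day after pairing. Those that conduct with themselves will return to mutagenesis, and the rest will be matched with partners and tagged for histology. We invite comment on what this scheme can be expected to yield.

Review. The scheme sorts its candidates in a cell quite different from the one in which they must perform. Sorting of that kind selects for success under the test conditions, and wherever the two cells treat a protein differently, it gets the answer wrong without any sign of trouble.

Expect, then, a list of variants that are selective in frog oocytes, which may omit some that would be selective in mice. It is possible for an engineered connexin to conduct with itself in oocytes and yet show no detectable self-coupling in mammalian cells or in animals. I cannot estimate the loss, since the evidence is one variant and the cause is unknown. Other oocyte positives may well carry over.

Please amend the paragraph so that an oocyte positive leads to mammalian testing before any mutagenesis. Screen docking by two-colour flow cytometry in HEK293FT cells, with about six replicates per pairing and known incompatible controls. Follow with dual patch clamp on about ten pairs per condition, using cells without Cx43 and Cx45, since native coupling can hide added current. State that a pair advances if the partners couple and both self-pairings stay at background in these assays, and returns to mutagenesis if unwanted coupling remains.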